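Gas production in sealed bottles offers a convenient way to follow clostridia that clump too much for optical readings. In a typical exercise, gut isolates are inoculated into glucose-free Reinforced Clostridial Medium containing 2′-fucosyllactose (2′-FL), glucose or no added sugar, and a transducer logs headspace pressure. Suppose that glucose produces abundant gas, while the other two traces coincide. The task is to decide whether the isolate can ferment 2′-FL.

A pressure trace, like a growth curve, describes an organism in one particular broth. Clostridia that seem unresponsive to 2′-FL in Reinforced Clostridial Medium can consume it in yeast-Casitone medium, and changing the instrument does not remove this dependence. The glucose bottle shows only that the cells ferment a simple sugar.

Prepare bottles of both media with 1% 2′-FL, together with no-sugar, glucose and uninoculated controls for each. Log pressure for 48 hours and subtract the matching no-sugar trace. Compare only within a medium, since acid releases carbon dioxide from bicarbonate. Whatever the pressure, measure organic acids and run the liquid on thin-layer chromatography against 2′-FL, lactose and fucose. Substrate disappearance with extra fermentation in either medium establishes use.

If a persistent negative carries a GH95 fucosidase gene, examine both secretion and fucosyllactose transport before preparing other broths. A signal peptide or complete transporter suggests masking, whereas an intracellular enzyme without a transporter does not.

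How widely masking occurs is unknown, and the paired media test for it in the isolate at hand.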